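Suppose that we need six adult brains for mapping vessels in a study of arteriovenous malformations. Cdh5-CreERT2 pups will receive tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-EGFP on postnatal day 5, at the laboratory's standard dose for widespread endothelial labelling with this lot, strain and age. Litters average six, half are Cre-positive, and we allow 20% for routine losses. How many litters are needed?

The calculation leans on an existing dose, and such figures mislead when moved to a task with different requirements. With the KRAS(G12D) version of this vector, even 1×10⁹ genome copies gives nearly 60 malformations and reduces survival. About 3×10⁷ gives roughly two in mice that reach adulthood, probably because lesions need only rare initiating events.

That error requires a change of task, and there is none here. The cargo is a fluorescent reporter, with no KRAS to initiate lesions, and a dose established for broad labelling is being used for broad labelling.

There is thus no lesion count from which to set the dose, and the standard one stands. Six brains divided by 0.8 requires eight Cre-positive pups, rounding up. At three per litter, plan on three litters and inject as usual.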